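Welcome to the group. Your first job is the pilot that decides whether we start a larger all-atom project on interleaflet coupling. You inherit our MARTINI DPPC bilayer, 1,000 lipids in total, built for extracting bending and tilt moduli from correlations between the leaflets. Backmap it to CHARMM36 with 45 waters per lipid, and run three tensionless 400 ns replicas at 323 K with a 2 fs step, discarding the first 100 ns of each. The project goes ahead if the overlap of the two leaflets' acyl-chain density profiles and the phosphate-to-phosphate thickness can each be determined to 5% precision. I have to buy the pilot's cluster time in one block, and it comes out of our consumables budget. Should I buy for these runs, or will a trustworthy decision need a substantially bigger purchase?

The purchase depends on whether 900 ns of retained trajectory can pin down two structural averages. Chain conformations and local packing in fluid DPPC typically relax over nanoseconds to tens of nanoseconds, and we average over 1,000 lipids, so 5% looks comfortable. Converging elastic moduli could take much longer, but our decision doesn't require them. Backmapping strain should fade within the discarded 100 ns, and with one lipid species we have no mixing to wait for. We are only about 9 K above the melting transition, but fluid DPPC at 323 K is a standard CHARMM36 condition, and 45 waters per lipid hydrates it fully.

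The inherited size needs more thought. Density profiles are usually binned along z from the centre of the whole bilayer, which works for small, nearly flat patches. Ours was built to undulate. Taking a typical 0.63 nm² per lipid, it is about 18 nm across, and a typical bending modulus of 30 kT gives height fluctuations of roughly 0.2 nm. That blur should barely move phosphate peaks about 4 nm apart. However, the leaflets overlap over only several tenths of a nanometre, so lower chains in a crest can share a height with upper chains in a trough without interdigitating at all. All three replicas could agree on an inflated overlap, or slow undulations could add scatter that we mistake for insufficient sampling.

More cluster time would not remove that bias, whereas measuring each atom's height from the local midplane should largely remove it using the same trajectories. I am therefore very confident about reaching 5% on thickness, and fairly confident for the corrected overlap.

Buy the three 400 ns runs as planned. We will save full lipid coordinates and calculate both quantities relative to a smooth local midplane, with the smoothing scale fixed beforehand.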